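Testing the same killifish after warm and cold acclimation is intended to measure how far an individual can adjust. Fish tested warm first, however, keep some added heat tolerance through weeks of cold, so their flexibility is underestimated. Slow acclimation or hardening by the heat trial may be responsible. More generally, an interval allowed for adjustment does not guarantee a common starting state.

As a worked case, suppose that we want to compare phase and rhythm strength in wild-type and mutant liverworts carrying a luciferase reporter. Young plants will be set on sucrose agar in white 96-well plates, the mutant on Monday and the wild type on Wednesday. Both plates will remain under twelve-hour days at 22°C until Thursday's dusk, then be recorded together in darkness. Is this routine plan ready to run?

The simultaneous recording corresponds to the common cold test, and loading day to the fishes' earlier treatment. The mutant will have had three cycles in wells and the wild type one, so any lasting effect of that stay will be credited to the gene.

The remedies differ, however. Longer acclimation may help the fish, whereas longer settling may harm the plants. In Arabidopsis, for reasons unknown, each extra light/dark cycle in wells delays phase by about an hour, while damping and failed fits increase. If liverworts respond similarly, which needs checking, the mutant will appear falsely late and weak.

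Revise the plan so that both genotypes are entrained on growth plates, loaded late in Thursday's light period and recorded from dusk. Before permitting any wait, compare wild-type plants of equal age after zero to three cycles in wells. Report the percentage unfitted, and calculate mean relative amplitude error as (sum of fitted errors + number of failures) / total plants.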